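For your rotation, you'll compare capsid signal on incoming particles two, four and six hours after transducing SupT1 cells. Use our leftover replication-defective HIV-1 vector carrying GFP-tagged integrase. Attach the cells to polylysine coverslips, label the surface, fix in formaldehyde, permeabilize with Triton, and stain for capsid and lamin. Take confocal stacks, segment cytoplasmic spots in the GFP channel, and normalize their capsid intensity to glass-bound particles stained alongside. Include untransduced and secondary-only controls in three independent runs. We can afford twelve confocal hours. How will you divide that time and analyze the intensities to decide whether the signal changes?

My main worry is what a cytoplasmic GFP spot represents. Labeling the surface after transduction lets me exclude particles stuck outside, and lamin lets me exclude nuclear ones, but an unfused virion inside an endosome passes both tests. After Triton, it will stain with its full complement of capsid. I don't know this vector's envelope, but if it is VSV-G, endosomal particles could dominate. Their fusion or degradation between two and six hours could then shift the average even if released cores never changed. Neither negative control would reveal that, and I couldn't separate the populations by capsid brightness without making the argument circular.

Staining variation worries me less, because the glass-bound particles correct for it. Segmenting on GFP avoids selecting for bright capsid, and the controls cover autofluorescence and nonspecific staining. SupT1 cells have only a thin rim of cytoplasm, so some spots will be unassignable, but that mostly costs numbers. Antibody access can also change, so my conclusion will concern capsid signal, which need not equal uncoating.

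I'll replace the surface label with a fixable membrane probe such as mCLING, present throughout transduction so that it also marks endosomes, and spend the first ninety minutes confirming that it survives our Triton step. That leaves three and a half hours per run, with fifty minutes per time point and an hour for setup, controls and glass-bound particles. On coded stacks, I'll measure background-subtracted capsid intensity in membrane-negative cytoplasmic spots, keeping those with no detectable capsid, and divide by the glass-bound median. I'll compare time-point medians within each run and report the changes with confidence intervals based on three replicates, calling a change only if all runs agree and it exceeds their scatter.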